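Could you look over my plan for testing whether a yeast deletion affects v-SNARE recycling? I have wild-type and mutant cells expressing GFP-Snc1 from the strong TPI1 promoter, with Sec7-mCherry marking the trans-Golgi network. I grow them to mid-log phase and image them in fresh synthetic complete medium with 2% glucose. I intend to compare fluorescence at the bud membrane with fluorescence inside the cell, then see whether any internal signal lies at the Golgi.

Your cells are growing in glucose throughout imaging, so these reporters suit the job. Reporter choice becomes troublesome in acetate starvation, when weakly expressed Snc1 turns diffuse and some peripheral Golgi proteins detach. Your experiment involves neither starvation nor weak expression. Go ahead with Snc1 and Sec7.

Collect whole-cell stacks of both strains with identical, nonsaturating settings, working promptly after mounting. Compare cells with similar bud sizes, because polarity changes through the cell cycle. Subtract background, then divide plasma membrane GFP intensity by total cellular GFP intensity for each cell. Score bud enrichment and the overlap of internal puncta with Sec7 as well, ideally without knowing the genotype.

A recycling defect should shift Snc1 from the bud surface into internal structures. An uptake defect should instead spread it around the plasma membrane. Include a known recycling mutant, such as an RCY1 deletion, and repeat with independent cultures. State the promoter in your methods, since the bright bud pattern owes much to overexpression.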